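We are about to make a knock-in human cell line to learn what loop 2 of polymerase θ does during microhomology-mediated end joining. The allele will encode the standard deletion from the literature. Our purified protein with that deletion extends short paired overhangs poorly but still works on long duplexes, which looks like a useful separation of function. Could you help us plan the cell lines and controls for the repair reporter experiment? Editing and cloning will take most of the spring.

Settle the allele before editing. The standard deletion can take out a primer-contacting arginine at the loop's edge, so your cells could report the loss of that contact while you attribute it to the loop. Activity on long duplexes fits either explanation, since one contact may matter mainly when the primer is poorly paired.

Mark the substrate contacts near both endpoints on a DNA-bound structure. Purify an interior deletion that retains them all, the standard deletion with only the arginine put back, and an otherwise intact protein with alanine at that position. Run thousandfold dilution series on your overhang substrate beside wild type and the standard deletion, and read off the enzyme needed for matched conversion.

Good activity from the interior deletion and add-back, with poor activity from the alanine mutant, assigns your existing phenotype to the hinge. A persistent defect in folded protein with intact hinges implicates the body.

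Use the interior deletion as your main knock-in, with wild-type and alanine lines for comparison, and check protein levels. If you edit in the standard deletion, include its add-back. Run the reporter even after a biochemical rescue, because cells may need the loop for something else.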